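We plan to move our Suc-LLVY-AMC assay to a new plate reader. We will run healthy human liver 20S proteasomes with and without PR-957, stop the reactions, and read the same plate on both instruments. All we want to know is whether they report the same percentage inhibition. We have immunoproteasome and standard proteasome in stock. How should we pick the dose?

Pipetting variation would be most people's concern, but both instruments will see the same wells.

Dosing a mixture from one reference also raises a flag, since weak responders can be mistaken for absent ones. An antibody that identifies a receptor variant on donor cells, for instance, can miss it on engineered cells, probably because they display less. In liver, β1–β2–β5i proteasomes need more PR-957 than immunoproteasome, so a minimal dose can understate β5i.

That may well happen on your plate, but it misleads only when you assign the surviving activity to a subunit. Your question concerns agreement, and whatever product forms is there for both readers to measure. Use the customary lowest dose that blocks immunoproteasome and spares standard proteasome. Subtract blanks, calculate inhibition against vehicle on each instrument, and compare the paired values.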